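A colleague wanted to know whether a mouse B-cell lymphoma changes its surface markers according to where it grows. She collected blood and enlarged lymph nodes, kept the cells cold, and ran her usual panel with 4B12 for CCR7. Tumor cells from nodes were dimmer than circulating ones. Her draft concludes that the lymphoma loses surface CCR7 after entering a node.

That conclusion is premature, since nodes supply CCL19, which can occupy CCR7 and impede 4B12. She should stain paired aliquots from both sites after either mock washing or brief stripping in ice-cold 0.2 M acetic acid, 0.5 M NaCl, followed by immediate neutralization and two washes. If node cells catch up while blood cells hold steady, the receptor was probably there all along. Masking is not consistently reported, so she should confirm it on tumor cells given CCL19 on ice, trying 15–60 second strips for recovery without loss of viability.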